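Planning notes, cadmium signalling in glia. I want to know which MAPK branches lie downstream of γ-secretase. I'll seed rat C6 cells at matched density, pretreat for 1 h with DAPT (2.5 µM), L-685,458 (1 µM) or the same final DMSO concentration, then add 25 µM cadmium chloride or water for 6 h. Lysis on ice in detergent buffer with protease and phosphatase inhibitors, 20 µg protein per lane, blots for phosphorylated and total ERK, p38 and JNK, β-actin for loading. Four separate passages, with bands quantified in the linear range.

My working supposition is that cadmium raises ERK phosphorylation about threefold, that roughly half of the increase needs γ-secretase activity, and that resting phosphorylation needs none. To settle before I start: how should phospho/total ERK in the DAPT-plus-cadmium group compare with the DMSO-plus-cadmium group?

Your supposition fixes the arithmetic. If resting phospho/total ERK is 1, cadmium takes it to 3, an increase of 2. Blocking γ-secretase removes half of that increase and leaves the baseline alone, giving 2.

The main thing that could mislead you is an off-target drug effect on ERK phosphorylation. It would have to shift the signal by a sizeable fraction of one baseline unit to change your reading, which is unlikely at these conventional doses. DAPT and L-685,458 are chemically distinct and bind the enzyme differently, so agreement between them would argue strongly against a side effect, and your inhibitor-plus-water groups will reveal any direct effect on resting phosphorylation. Incomplete inhibition could leave the value nearer 3, but 2.5 µM is well above DAPT's usual cellular IC50, and an hour's pretreatment should suffice.

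You should therefore expect DAPT plus cadmium to give about two-thirds of the DMSO-plus-cadmium ratio, a fall of roughly 33%, while remaining about twice the resting level. L-685,458 should give a similar result, and either inhibitor alone should stay near 1.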